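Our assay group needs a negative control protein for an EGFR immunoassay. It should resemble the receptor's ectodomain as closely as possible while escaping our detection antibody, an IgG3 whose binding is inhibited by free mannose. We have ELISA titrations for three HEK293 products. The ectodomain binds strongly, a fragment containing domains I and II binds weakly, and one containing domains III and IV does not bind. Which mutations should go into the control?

Measure all four domains separately before choosing mutations, and accept only mutations that work in the complete ectodomain. This follows from how the signal arises.

A well gives signal when the antibody finds a suitable glycan in an accessible position. Cutting a protein may change both accessibility and glycan processing, even within one host. Signal therefore need not shrink as a construct gets shorter, and domain III or IV could bind strongly although the pair is blank. Such reversals are known for few antibodies, and their cause is unsettled. Conversely, the weakly positive fragment may display a glycan that is irrelevant in the ectodomain. Removing it would leave you with a control that still binds.

1. Since parents cannot exclude their parts, titrate the ectodomain, both pairs and all four domains together. Use two control antibodies per domain where possible. Keep the IgG3 format, because switching to IgG1 can weaken binding.

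2. Since signal can depend on sugar or folding, compare untreated, mock-incubated, PNGase F-digested and denatured, reduced antigen. Loss after digestion, with survival after denaturation, implicates glycans.

3. Since mannose inhibition does not establish glycan class, test antigen from GnTI-deficient cells after verifying its lower mass. Weaker binding indicates a need for processed glycans.

4. Since any site could contribute, remove each N-linked site in each binding domain, including complex-type sites. Calculate R = mutant area under the titration curve / wild-type area. An R below one suggests a contact, and an R above one may mean reduced shielding. Check candidates' glycan classes by site-specific mass spectrometry.

5. Since R describes only the construct measured, repeat candidate knockouts in the ectodomain, alone and together, beside a construct lacking the region.

Your control is the least altered ectodomain that reads at background while retaining control antibody binding. If none does, the lead may be incidental or other sites may compensate.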